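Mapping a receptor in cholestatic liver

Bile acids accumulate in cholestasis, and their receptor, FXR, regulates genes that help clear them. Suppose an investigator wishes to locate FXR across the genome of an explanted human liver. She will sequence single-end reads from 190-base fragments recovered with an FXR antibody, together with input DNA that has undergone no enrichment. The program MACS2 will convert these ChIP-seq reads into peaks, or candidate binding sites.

Input is intended to eliminate false peaks, but it can also add them. In one human liver FXR dataset, it lengthens the MACS2 list roughly eightfold at a false discovery cutoff of 0.05. How common this is remains unsettled, and a single run cannot reveal it.

The investigator should call peaks twice using `--nomodel --extsize 190 -q 0.05`, changing only whether `-c input.bam` is present. After removing blacklisted artifact regions, she compares coordinates, because totals can conceal gains behind losses. If input adds few peaks, she keeps it.

If it adds many, she checks its depth and measures how often the additions contain the FXR binding motif, relative to random regions matched for length and GC content. Height is insufficient evidence, since noise peaks are also selected for high counts. Clear motif enrichment justifies keeping the input.

For flat, motif-poor additions, the first thing to try is a better control, or the no-control list stripped of peaks with matching input pileups. She adopts that replacement if it preserves established targets and performs better under the same inspection.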